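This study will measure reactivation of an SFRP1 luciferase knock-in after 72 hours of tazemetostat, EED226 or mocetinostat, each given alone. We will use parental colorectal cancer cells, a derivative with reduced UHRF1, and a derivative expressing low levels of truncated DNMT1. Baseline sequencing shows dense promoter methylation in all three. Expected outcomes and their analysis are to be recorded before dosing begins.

We predict roughly tenfold or greater induction in the DNMT1 derivative, without demethylation, and much weaker responses in the other lines. Baseline methylation alone would mislead this forecast, because truncated DNMT1 probably maintains it while recruiting histone-modifying repressors poorly.

For each dose, we will divide treated luminescence by the same line's vehicle value and bisulfite-sequence the promoter. Induction with stable methylation will be provisionally classified as chromatin-mediated. Since the expectation rests on one allele in one background, our dose curves will determine the actual size at SFRP1.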